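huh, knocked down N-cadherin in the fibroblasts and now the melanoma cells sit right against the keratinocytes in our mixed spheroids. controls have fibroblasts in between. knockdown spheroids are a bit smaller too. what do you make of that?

Most likely the fibroblasts have lost the cohesion that kept them as a continuous layer, letting the melanoma cells reach the keratinocytes. Melanoma cells also commonly use N-cadherin to bind fibroblasts, so you may have weakened the contact holding them back. If your line retains E-cadherin, keratinocytes would then be the more attractive partner.

The smaller size makes me wonder whether the fibroblasts are all still there, though. Weaker adhesion alone tends to give looser spheroids, so they may have been shed, died or divided less. Reduced fibroblast support for melanoma growth could contribute too.

I'd first stain sections from existing spheroids for SOX10, pan-keratin and a fibroblast marker such as PDGFRα, plus cleaved caspase-3 and Ki-67. Avoid vimentin, since melanoma expresses it too. Normal numbers of misplaced fibroblasts favour sorting, while fewer suggest the layer is simply depleted.

Next run, dye-label the populations, image at about 6, 24 and 48 hours, and look for loose cells before changing the medium. Include fibroblast-only spheroids to test cohesion, and controls seeded with half the fibroblasts. If those controls reproduce the contact, cell loss could explain it, and you can try restoring the layer with extra knockdown cells.

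Before building on it, confirm the protein is down and repeat with a second knockdown sequence or a rescue. If it holds with fibroblast numbers matched, that's a nice sorting phenotype.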